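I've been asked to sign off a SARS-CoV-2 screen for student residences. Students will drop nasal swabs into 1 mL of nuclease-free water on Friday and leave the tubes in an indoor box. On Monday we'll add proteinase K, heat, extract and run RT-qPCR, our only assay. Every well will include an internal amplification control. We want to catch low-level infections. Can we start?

People will ask about PCR inhibitors in mucus, but the internal control should expose those.

I'm more bothered that a crude mixture stands for days before anything is done to it. Reactions don't pause for our schedule, and the longer they run, the less starting material remains. I remember that concentrated oxygen-carrying haemoglobin can lose its ability to bind a partner during one cold night of dialysis, probably by generating reactive oxygen. The protective reducing agent needs to be there during that night.

Our vulnerable stretch is the weekend, when nasal RNases share a tube with viral RNA. Monday's protease can't rebuild anything, so a faint positive could become a negative. I can't say how often, since the gain from earlier addition hasn't been measured. We'd also be uncapping infectious tubes.

I'll ask for proteinase K to go in before the tubes are handed out. I would have expected it to die in unbuffered water, but it stays active for over two weeks at room temperature. RNA in nasal fluid holds for three days in it, probably because the RNases get digested.

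Each tube gets 20 µL of 20 mg/mL stock and 980 µL of nuclease-free water, with a two-week expiry. Within three days of swabbing, we'll heat it closed, 30 minutes at 37°C and then 30 at 75°C. I'll sign once we've validated inactivation in our heater and checked paired swabs.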